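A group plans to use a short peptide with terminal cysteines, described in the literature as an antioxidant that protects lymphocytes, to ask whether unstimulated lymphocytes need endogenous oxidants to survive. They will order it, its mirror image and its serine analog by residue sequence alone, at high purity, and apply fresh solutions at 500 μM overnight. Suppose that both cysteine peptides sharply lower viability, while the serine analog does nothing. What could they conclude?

Model answer: The argument uses a compound as a probe whose action is taken on trust from earlier work, with only an abbreviated name connecting the two. When such a name omits part of the structure, the purchased probe may have quite another action, and its side effects get interpreted as facts about the cell.

Ordering by residues alone normally yields free termini, while the protective peptide in a paper is often capped without its name saying so. The group would be tempted to conclude that removing oxidants kills lymphocytes. Yet this pattern is just what uncapped material is expected to give. The mirror image argues against a stereospecific target, and the serine analog shows that cysteine is required, but neither shows that oxidants fell. They may even have risen, since an amine next to a thiol plausibly favors metal-catalyzed peroxide formation, though that explanation is unproven. The group could conclude only that these preparations have cysteine-dependent toxicity.

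A short peptide with terminal cysteines can protect cells when N-acetylated and C-amidated and severely damage them when its ends are free, and purity and freshness are no safeguard. The group should compare their certificates with the published methods, reading H- and -OH as free and Ac- and -NH2 as capped, and obtain all three peptides capped. They should then titrate capped and free forms side by side, from about 10 to 600 μM, under identical culture conditions. Added catalase should lessen the damage if peroxide is responsible. If only the free-ended forms kill, the deaths should be attributed to terminal chemistry, and the oxidant question pursued with the capped peptide.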